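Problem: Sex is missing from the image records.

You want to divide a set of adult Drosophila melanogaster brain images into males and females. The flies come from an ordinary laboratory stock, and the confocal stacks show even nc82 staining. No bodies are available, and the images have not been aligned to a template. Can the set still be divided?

Yes. Informed observers sex such stacks by eye with essentially 100% accuracy. Match slices by depth to brains of known sex and look for four male enlargements. Begin with the ring around the mushroom body peduncle, the arch above the central complex, and the lateral junction between them. Their statistical signal exceeds that of glomerulus DA1, so checking only the antennal lobe misses the strongest evidence. Then examine the pars intercerebralis at the dorsal midline, with DA1 as support. Record brains enlarged across these regions as male and the others as female.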